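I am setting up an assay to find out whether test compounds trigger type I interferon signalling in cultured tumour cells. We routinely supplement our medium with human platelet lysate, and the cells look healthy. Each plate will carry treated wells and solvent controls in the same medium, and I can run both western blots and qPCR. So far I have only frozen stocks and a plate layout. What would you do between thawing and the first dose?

Use that time to find out whether your control cells are at rest. Platelet lysate can stimulate the very pathway you are measuring, from IRF3 through to IFN-β and MxA. Solvent controls share that stimulation, so they cannot warn you of it. A high background compresses fold changes, while priming might exaggerate certain responses.

Begin by recovering the cells in their familiar medium. When you first passage them, keep one flask in lysate and transfer another to 10% fetal bovine serum (FBS), leaving out heparin. Carry both for two or three passages, which is only an estimate of the time needed.

Next comes the comparison that matters most. Plate unstimulated cells from both flasks at the same density and collect them at your intended assay times. Add an FBS plus heparin condition if your lysate medium contains heparin. From three independent cultures, blot phospho-STAT1 alongside total STAT1 and a loading control, and quantify IFN-β and MxA mRNA.

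For each sample, ΔCt is the target Ct minus the reference gene Ct. Subtract the ΔCt of the FBS solvent control to get ΔΔCt, then take 2^(−ΔΔCt). Use that single calibrator throughout, or both baselines will equal one by definition.

Start dosing when the FBS background stays low over successive passages, added interferon clearly increases phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. A persistently high background calls for longer adaptation or a stock with no lysate history. Freeze a bank, then use a single FBS lot for seeding, dosing and solvent controls.

If you must use lysate, work at early passage and confirm hits without it. Even 2.5% can sustain signalling. This effect is documented only narrowly, in a glioblastoma line, and heparin's part is unresolved. Should your cells prove equally quiet and similarly responsive in both media, staying with lysate is reasonable.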